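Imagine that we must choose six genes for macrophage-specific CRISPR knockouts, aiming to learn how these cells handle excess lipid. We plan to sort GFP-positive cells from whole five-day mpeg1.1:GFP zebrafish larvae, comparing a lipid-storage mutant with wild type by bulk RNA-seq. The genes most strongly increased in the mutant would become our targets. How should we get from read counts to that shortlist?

The ranking depends on whose RNA is counted. Write a gene's abundance as

Y = (1 − c)M + cN,

where M is its abundance in macrophages, N its abundance in other cells, and c their share of the RNA. These sorts contain several non-macrophage cell types, so c exceeds zero, though its size isn't established. When M is zero, Y = cN. Doubling c then doubles Y, potentially shortlisting a gene that macrophages never express.

We therefore need evidence of purity in both genotypes before sequencing. Stain sorted cells by HCR for *mfap4*, with *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* together in a second color. Use validated probes and a no-probe control. Calculate *mfap4*-only cells divided by all cells, and require a predetermined value, say 0.95. Cell fractions aren't RNA fractions, so watch these markers in the libraries too.

If either genotype fails, try double-positive sorting with a red macrophage reporter. It may not help and could lose subsets, so recount and examine the GFP-only cells. Rank targets from passing sorts or, failing that, from macrophages identified by single-cell sequencing.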